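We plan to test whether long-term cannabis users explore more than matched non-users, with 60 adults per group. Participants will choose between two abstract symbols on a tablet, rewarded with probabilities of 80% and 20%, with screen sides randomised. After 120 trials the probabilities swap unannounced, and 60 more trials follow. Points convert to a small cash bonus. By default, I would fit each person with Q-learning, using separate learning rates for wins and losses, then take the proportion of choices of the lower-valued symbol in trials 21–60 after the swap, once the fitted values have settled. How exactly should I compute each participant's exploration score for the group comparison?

The default score counts as exploration if the fitted values track what each person believes, and if choosing against those values reflects sampling the alternative. Randomised sides stop a side preference from favouring either symbol, and the bonus gives people some reason to try. Twenty trials would also be enough for a typical learner to detect a reversal this large.

But settled values do not guarantee that behaviour has followed them. Suppose users explore less and repeat established choices more. After 120 trials favouring one symbol, such a person keeps returning to it despite losses. The model lowers that symbol's value, and every habitual choice is then scored as exploration. Separate learning rates do not solve this. The fit can mimic persistence with a tiny loss learning rate, but then the old symbol stays higher-valued and real samples of the new one count as exploratory. The score depends on how the model absorbs perseveration, which could plausibly differ with cannabis use, so the more rigid group could appear more exploratory.

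I could add a stickiness parameter, but with a single reversal it would trade off against the learning rates. The late pre-swap period is cleaner. By trial 61, nearly everyone should know the better symbol, and habit and value point the same way, so leaving it cannot be persistence with a formerly rewarded option. Counting departures also avoids scoring one long run on the poor symbol as many exploratory decisions.

The post-swap score carries a real risk of measuring perseveration, so I will drop it. For trials 61–120, I will divide each person's switches from the 80% symbol to the 20% symbol by the number of trials preceded by an 80% choice, and compare groups using those counts in a binomial mixed model. I will include the previous outcome to distinguish reactions to losses, and describe the result as undirected exploration or choice variability, since this task cannot separate deliberate sampling from lapses.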